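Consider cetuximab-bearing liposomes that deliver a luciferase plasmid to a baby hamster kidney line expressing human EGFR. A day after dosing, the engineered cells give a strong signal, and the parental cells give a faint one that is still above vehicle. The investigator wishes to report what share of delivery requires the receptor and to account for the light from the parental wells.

The usual first move is to call the parental signal nonspecific. Yet hamster cells can express EGFR that cetuximab probably recognizes, although it misses mouse EGFR. This route might supply only a hundredth of the engineered signal while explaining most of the parental one.

Instead, dose both lines with and without saturating free cetuximab, applied an hour earlier and kept present. Using vehicle-subtracted readings, calculate each line's dependent share as (unblocked − blocked)/unblocked. The blocked wells define background. Parental inhibition suggests hamster EGFR, but evidence remains sparse, and confirmation requires knockdown or knockout.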